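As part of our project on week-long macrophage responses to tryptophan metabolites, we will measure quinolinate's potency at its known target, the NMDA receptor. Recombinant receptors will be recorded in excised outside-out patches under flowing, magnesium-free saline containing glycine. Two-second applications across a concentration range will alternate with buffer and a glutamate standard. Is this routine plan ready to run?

Review. Adding a metabolite and assigning the response to it can be risky, because cells may convert it into the real agonist. Kynurenine is the relevant example: its slow induction of macrophage CD206 probably comes from quinolinate, which is why such cultures need an enzyme block and a product bypass. Quinolinate can itself be metabolized onward to NAD+.

That confusion requires metabolic machinery and somewhere for products to accumulate. An excised patch has left the cytoplasm behind, and its solution is continually replaced. A current that starts and stops with each brief application can be assigned to the applied quinolinate.

The plan is ready. Normalize to the glutamate standard and fit the concentration-response curve as usual, with no enzyme inhibitor or tracing arm.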